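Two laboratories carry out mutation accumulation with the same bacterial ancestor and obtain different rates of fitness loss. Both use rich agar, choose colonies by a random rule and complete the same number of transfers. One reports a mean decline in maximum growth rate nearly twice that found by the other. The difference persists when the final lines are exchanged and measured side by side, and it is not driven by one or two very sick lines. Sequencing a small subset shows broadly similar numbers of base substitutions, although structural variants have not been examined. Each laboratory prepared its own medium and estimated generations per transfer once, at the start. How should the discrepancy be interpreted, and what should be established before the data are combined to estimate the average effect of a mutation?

My best bet is that the lines experienced different conditions during accumulation, since exchanging them rules out the assay. Medium, colony age and size affect both generations per transfer and selection within colonies, which random picking does not eliminate. Where each laboratory touches the colony may also matter, since the edge can favor fast growth and the starved center slower, stress-tolerant cells. Selection could change fitness loss while barely changing substitution counts. Alternatively, one medium may have provoked more insertion sequence movement or deletions. A small sequenced subset could also conceal different mutation numbers.

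Before pooling, confirm that the gap exceeds sampling error, treating lines as replicates. Ask whether each laboratory transferred edges, centers or whole resuspended colonies, and if they differed, compare stress survival with the ancestor's. Recount cells per colony for ancestral and final lines under both protocols, and sequence more lines and both starting stocks, including indels and structural variants.

Then model fitness against total mutation count, allowing different slopes for each laboratory. Pool if they agree reasonably closely, and otherwise report separate estimates.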